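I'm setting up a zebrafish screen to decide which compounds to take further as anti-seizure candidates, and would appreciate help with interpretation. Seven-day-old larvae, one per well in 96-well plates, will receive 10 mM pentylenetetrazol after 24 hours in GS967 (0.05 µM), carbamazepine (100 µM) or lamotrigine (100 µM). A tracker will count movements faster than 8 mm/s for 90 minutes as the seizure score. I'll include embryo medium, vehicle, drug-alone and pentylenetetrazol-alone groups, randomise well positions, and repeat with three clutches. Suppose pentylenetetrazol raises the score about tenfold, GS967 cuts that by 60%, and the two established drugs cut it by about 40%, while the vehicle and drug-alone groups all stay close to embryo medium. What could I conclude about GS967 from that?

You could conclude that GS967 substantially suppresses pentylenetetrazol-evoked, seizure-like swimming at 0.05 µM, and that it deserves to go forward as an anti-seizure candidate.

The natural question with a movement score is whether the larvae are simply sedated or unable to swim. If general motor suppression were removing 60% of fast movements, however, you would expect the GS967-alone group to fall well below embryo medium too. It stays close on the same measure after the same exposure, so sedation is an unlikely explanation. An impairment would have to spare ordinary fast swimming and appear only during convulsions, which is a much less natural reading than reduced seizure activity, particularly for a sodium channel blocker.

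The other groups support that reading. The tenfold response gives you a wide assay window, the vehicle does little by itself, and both established drugs lower the score without depressing baseline activity. Randomised positions and three clutches guard against plate and clutch effects.

GS967 gives a larger reduction at a 2,000-fold lower bath concentration than the reference drugs. Whether 60% reliably exceeds 40% depends on your variation between larvae and clutches, and single concentrations do not rank maximum efficacy. Neither point affects the screening decision. I would advance it to a concentration–response series, followed by field recordings or calcium imaging as the usual next stage for characterising a hit's effect on brain activity.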